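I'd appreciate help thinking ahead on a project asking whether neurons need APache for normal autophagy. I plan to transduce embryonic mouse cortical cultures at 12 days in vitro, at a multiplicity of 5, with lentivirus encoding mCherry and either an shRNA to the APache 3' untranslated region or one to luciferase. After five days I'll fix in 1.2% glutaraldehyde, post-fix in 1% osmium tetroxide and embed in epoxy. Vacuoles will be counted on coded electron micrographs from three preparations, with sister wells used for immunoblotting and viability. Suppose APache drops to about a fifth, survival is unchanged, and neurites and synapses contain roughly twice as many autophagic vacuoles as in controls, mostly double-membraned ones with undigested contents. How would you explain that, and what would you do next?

Let's draw the vacuoles as a pool, with formation flowing in and degradation flowing out. We could double it by doubling formation or halving clearance. Faster formation with healthy clearance should also give us plenty of single-membraned, partly digested autolysosomes. We mostly see immature vacuoles, which favours delayed maturation. Neuronal autophagosomes form distally and mature while travelling towards the soma, so a transport or fusion defect would strand them just where we find them.

Could the hairpin be silencing something else? Our luciferase control covers virus, mCherry and general hairpin load, and unchanged survival argues against gross toxicity, but neither covers sequence-specific effects. An unintended target would have to fall enough to produce this particular picture. That is possible, but losing 80% of APache is the likelier cause, especially as its partner AP-2 helps transport autophagosomes.

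So our working explanation is that neurons need APache for normal autophagy, probably for autophagosome transport or maturation. Next we restore its coding sequence without the 3' untranslated region, expecting counts to normalise. We then measure LC3-II with and without bafilomycin, where impaired clearance predicts a raised baseline and a smaller further rise. Finally, live LC3 tracking with an acidification marker compatible with mCherry should locate the delay.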